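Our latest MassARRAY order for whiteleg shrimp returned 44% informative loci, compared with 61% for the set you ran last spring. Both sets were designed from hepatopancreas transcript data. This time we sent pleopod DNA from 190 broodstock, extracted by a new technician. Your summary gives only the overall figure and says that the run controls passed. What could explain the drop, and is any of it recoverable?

Some may well be recoverable, depending on whether the lost loci failed to call or called cleanly without varying. Passing controls doesn't distinguish these, so ask us for call rates by sample and assay, plus the cluster plots.

If these were new SNPs, my first suspect is the set itself, since the best candidates tend to get used first. Clean single clusters indicate false SNPs, merged gene copies or alleles absent from your broodstock, especially if this is a different or narrower line. Check whether you reused contigs that were invariant in spring, since their other SNPs may rest on the same misleading reads. Assays failing in nearly every animal suggest introns or variants under the primers. Rerunning won't help either group, but aligning to the Penaeus vannamei genome will let you redesign failed assays within exons and choose single-copy replacements for invariant loci, preferably from other contigs.

Extraction is the other main possibility, and the most recoverable. It would show as missing calls concentrated in particular animals or batches, with much unextended primer. Check a dozen good and poor extracts by fluorescence and on a gel, aiming for about 10 ng/µl of intact DNA. Recalculating without the worst samples may restore some loci at no cost.

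The quickest bench test is to run eight current DNAs neat and diluted fivefold, beside eight from spring, on the new panel. Improvement on dilution indicates inhibitors, while success with only the spring DNA calls for re-extraction. If the same loci fail throughout, replace them, piloting on 24 broodstock first.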